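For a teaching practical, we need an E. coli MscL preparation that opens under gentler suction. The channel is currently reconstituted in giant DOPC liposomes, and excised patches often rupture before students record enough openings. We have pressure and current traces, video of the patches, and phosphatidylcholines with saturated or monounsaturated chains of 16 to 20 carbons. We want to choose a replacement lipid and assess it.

We will use the monounsaturated 16-carbon lipid in its fluid phase, because thinner bilayers favor the flattened, open channel. Long, high-melting DSPC becomes a candidate in nanodiscs, where a scaffold fixes the area and may stretch sparse lipids. Our patches come from liposomes, so the usual thickness rule holds.

We will apply matched pressure ramps to the new preparation and DOPC, calculate tension as pressure difference times patch curvature radius divided by two, and plot open probability against tension. We will adopt the replacement if its midpoint is reproducibly lower and seals survive.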